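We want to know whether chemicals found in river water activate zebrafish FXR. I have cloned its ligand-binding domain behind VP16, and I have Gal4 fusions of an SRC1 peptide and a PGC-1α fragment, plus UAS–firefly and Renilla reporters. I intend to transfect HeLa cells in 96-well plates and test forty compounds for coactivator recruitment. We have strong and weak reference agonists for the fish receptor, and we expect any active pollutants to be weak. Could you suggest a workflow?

Obtain one more plasmid before screening: an RXRα expression vector with no Gal4 or VP16 attached. FXR partners with RXR, and although Gal4 takes care of DNA binding, coactivator recruitment can still depend on that partner. In HeLa cells without extra RXR, weak FXR agonists can appear unable to recruit SRC1, and even a potent one can look inactive with PGC-1α. Your screen could therefore clear the very pollutants you hope to find. Support for this comes from one cell line and two coactivator constructs, so establish whether it holds for your fish receptor.

1. Make a base mix containing, per well, 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng of one Gal4–coactivator and 1 ng Renilla. Skip the Renilla plasmid if your Gal4 vector already expresses it.
2. Prepare versions with no RXRα and with several amounts around 5 ng, which is only a starting estimate. Equalize total DNA with empty vector, and record which species your RXR comes from.
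3. At 24 hours after transfection, expose every version to vehicle and to each reference agonist. Do this for both coactivators, and read the plates after another 24 hours.
4. Divide treated firefly/Renilla by vehicle firefly/Renilla from the identical mix. Compare the vehicle values as well, since RXR may move the baseline.
5. Adopt the smallest RXR amount that gives a clear, repeatable response, paying particular attention to the weak reference. If none is needed, you can leave it out.
6. Screen all forty chemicals at that fixed amount, with both references on each plate. Should the strong reference go flat, check the RXR before suspecting uptake.
7. Retest hits with empty VP16 replacing VP16–FXR and with RXR retained, to show that they require FXR.

Describe the hits as promoting recruitment in the presence of RXR, because RXR may also contact the coactivator.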